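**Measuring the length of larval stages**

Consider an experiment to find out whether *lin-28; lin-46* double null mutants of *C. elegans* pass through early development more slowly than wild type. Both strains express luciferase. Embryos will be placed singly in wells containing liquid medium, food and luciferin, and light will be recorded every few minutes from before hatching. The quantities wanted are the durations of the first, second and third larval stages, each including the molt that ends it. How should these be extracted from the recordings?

Locate the first three dips in each trace and mark where each begins and ends. A molting larva stops ingesting luciferin, so its signal falls and then recovers when feeding resumes. These boundaries supply the stage durations.

Counting dips does fail at one point in this strain. In liquid culture, roughly half of the double mutants show a steep rise where the fourth dip belongs, together with faulty shedding of the pharyngeal cuticle. Such a rise is easily mistaken for vulval bursting. A study of the fourth molt would therefore record it as a suspected defective molt and examine the heads of animals recovered from the wells.

The present measurements end with the third molt, however. The first three molts give normal dips even in animals that go on to have the defect, so the ordinary procedure applies.

1. Mark hatching, when the signal first climbs above background as the larva begins to feed.
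2. Number the dips by their order within each trace. Mutant stages can lengthen, so a time window borrowed from wild type could assign a dip to the wrong molt.
3. Mark the start and end of each dip, using the same rule for both strains.
4. Calculate the first stage from hatching to the end of dip one, the second from the end of dip one to the end of dip two, and the third from the end of dip two to the end of dip three.
5. Compare the durations between genotypes, stage by stage, and report the medium and temperature.

A later rise does not alter intervals that have already been completed, and these measurements call for no recovery or microscopy. Keep every animal with three clean dips in the analysis, and time its stages in the usual way.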